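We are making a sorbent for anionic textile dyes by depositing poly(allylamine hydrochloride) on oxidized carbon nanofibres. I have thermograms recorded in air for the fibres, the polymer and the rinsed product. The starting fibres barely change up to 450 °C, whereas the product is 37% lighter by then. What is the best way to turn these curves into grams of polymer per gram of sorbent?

I would take that figure from the sorbent's nitrogen content. Oxidized carbon nanotubes carrying polyamines seem to burn early, together with the coating, which can inflate a thermogravimetric loading two- or threefold. Whether your fibres do so is uncertain, but they are also combustible carbon, and curves of the separate ingredients cannot reveal how they behave in contact.

Rinse away all free polymer and any nitrogen-bearing reagents, and dry the product thoroughly. Request replicate CHN analyses of the sorbent, the starting fibres and the polymer. Send the hydrochloride you actually used, since chloride contributes much of its mass.

Grams of polymer per gram of sorbent equal (N_sorbent − N_fibres)/(N_polymer − N_fibres), with each N in mass percent. The numerator must be well above the replicate scatter. The equation also assumes that binding leaves the polymer's composition unchanged, and yours could lose chloride, so cross-check by subtracting the polymer in the filtrate and rinses from the amount added.

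If 37% far exceeds this loading plus the fibres' own loss, the fibres are probably burning too.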